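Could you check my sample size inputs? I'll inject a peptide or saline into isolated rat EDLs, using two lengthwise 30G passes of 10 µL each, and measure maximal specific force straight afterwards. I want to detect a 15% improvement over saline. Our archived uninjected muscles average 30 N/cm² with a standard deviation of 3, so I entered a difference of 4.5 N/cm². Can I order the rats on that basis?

Your archived muscles never had a needle through them. Two lengthwise passes cost roughly 30% of maximal force even without fluid, far more than the needle's width suggests. Plan on a saline mean of 0.7 × 30 = 21 N/cm², which makes a 15% gain about 3.2 N/cm². Sample size scales with (standard deviation/difference)², so with unchanged scatter you need about twice as many muscles. The 0.7 rests on limited evidence, so first pilot untreated, needle-only and saline groups at 100–200 Hz, then recalculate from your saline mean and scatter.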